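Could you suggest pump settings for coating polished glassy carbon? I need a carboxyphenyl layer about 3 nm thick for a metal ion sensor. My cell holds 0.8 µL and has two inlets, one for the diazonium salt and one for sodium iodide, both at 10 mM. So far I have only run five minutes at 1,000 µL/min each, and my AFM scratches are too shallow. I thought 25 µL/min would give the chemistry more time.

That large a drop could leave the coating just as thin. The reaction that makes aryl radicals also makes iodine, which traps them extremely quickly. Lingering liquid collects iodine, the likely reason that growth is best at a middling flow.

1. Divide cell volume by combined flow to get residence time. Your proposal gives nearly one second, where a short run may yield only a monolayer. Aim first for 0.2 seconds, or 120 µL/min per inlet.
2. Coat separate plates at 60, 120 and 240 µL/min per inlet for five minutes each. This matters most, because the starting value rests on limited evidence from graphite. If an end setting wins, test beyond it.
3. Scratch down to bare carbon at the same channel position on each plate, using AFM settings that resolve 1 nm steps.
4. Keep the winning flow and extend the run. This delivers more radicals while the solution composition stays steady.

The first layer should form in about a minute, but allow a couple of hours for 3 nm and confirm the depth.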